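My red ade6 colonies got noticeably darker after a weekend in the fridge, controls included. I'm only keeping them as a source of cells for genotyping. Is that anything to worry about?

No, that's normal. The red pigment in ade6 mutants keeps developing in the cold, and people often refrigerate plates deliberately to make the colour easier to score. It won't affect the genotype or your PCR.

Pick a small amount of colony and genotype as usual. Wrapped plates will be fine at 4°C for a few weeks, but freeze any strain you want to keep as a glycerol stock at -80°C, using freshly grown cells.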